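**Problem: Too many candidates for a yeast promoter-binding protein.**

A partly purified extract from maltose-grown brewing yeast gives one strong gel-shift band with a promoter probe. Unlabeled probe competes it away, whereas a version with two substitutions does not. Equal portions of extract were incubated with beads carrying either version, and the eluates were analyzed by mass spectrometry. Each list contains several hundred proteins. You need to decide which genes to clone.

**Cause:** Lists like these arise because DNA beads collect many proteins regardless of sequence, and these can swamp a scarce factor. Some of the factor also adheres to mutant beads, so it may be among the shared entries you are tempted to delete.

**Remedy:** Repeat the purification with two binding rounds in opposite orders. The first strips sticky proteins from both samples and takes the factor out of the control.

1. Harvest cells when activity peaks and prefractionate the extract. Adjust to gel-shift salt and titrate poly(dI-dC), starting near 15 µg/mL. Cleaner fractions need less.
2. Prepare two portions of wild-type beads and two of mutant beads, all with the same DNA loading.
3. Incubate half the extract with mutant beads and half with wild-type beads for about an hour in the cold. **Save the supernatants.**
4. Assay both by gel shift. Activity should persist after mutant beads and mostly disappear after wild-type beads. If depletion is weak, use more beads or repeat this round for both halves.
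5. **Transfer the mutant-bead supernatant to fresh wild-type beads, and the wild-type-bead supernatant to fresh mutant beads.** Incubate as before.
6. Wash these beads alike and elute with rising salt. You may need 1 M KCl. Submit the active wild-type fraction and the corresponding mutant fraction.
7. Expect residual background. Prioritize proteins enriched in the wild-type eluate by their numbers of spectra and distinct peptides.
8. Translate the best candidates in vitro and assay them separately and mixed, since subunits may be inactive alone. Look for the native shift and competition pattern, and check that antibodies supershift the native complex.

**Limits:** Do not use this remedy if mutant beads remove much of the activity or it decays over two incubations. The procedure has had little testing, so verify in your own extract that only the final wild-type eluate shifts the probe.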